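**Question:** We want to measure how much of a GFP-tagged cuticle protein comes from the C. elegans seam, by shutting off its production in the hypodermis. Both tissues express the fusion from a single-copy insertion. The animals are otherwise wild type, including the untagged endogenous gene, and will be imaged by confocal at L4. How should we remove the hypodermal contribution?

**Best answer:** Many would worry about weakening the cuticle, and targeting the tag alone lowers that risk, but check that the endogenous gene stays active, since silencing can extend into sequence it shares with the fusion.

The harder issue is switching off one of two adjacent producers when inhibition can move between cells. People often treat possible movement as inevitable, although its reach has to be established for each source. Here you might assume that hypodermal RNAi also empties the seam, and so abandon the measurement or dismiss real seam output as leftover background.

In fact, an intron-spaced GFP hairpin under a dpy-7 promoter, apparently dpy-7syn1, can strongly silence the hypodermis with no visible seam loss and no reported need for a transport mutant. Why is unknown. Use dpy-7syn1 in your present strain, avoiding the native promoter's weak activity in dividing seam cells.

Other labs have seen silencing spread from other tissues, and even modest seam knockdown would lower your estimate. So first cross the array into a strain with nuclear GFP reporters in both tissues, and measure L4 carriers against non-carrier siblings at fixed, unsaturated settings. Check that the hypodermis goes dark, as residual production there would inflate your estimate. If the seam dims, repeat in sid-1: restored signal indicates transport, while persistent dimming suggests a leaky promoter.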